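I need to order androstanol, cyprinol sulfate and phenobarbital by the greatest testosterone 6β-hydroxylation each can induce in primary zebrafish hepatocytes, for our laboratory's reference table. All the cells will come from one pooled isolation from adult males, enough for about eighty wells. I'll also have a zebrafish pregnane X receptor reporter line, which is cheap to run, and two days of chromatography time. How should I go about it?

Variation between fish is what everyone will ask about, but a single pool puts all three compounds on the same footing.

The real decision is how much to delegate to the cheap assay. A substitute is only informative about what it shares with the real thing. Sharing a receptor gives some reason to expect similar active doses, but the eventual output also depends on what each cell does with the compound.

Two of mine are a steroid and a bile salt, which hepatocytes may remove faster than the reporter line does. That mechanism is conjecture, but both do look better in the reporter than their enzyme induction warrants. Copying its order would put phenobarbital too low, and I might accept that readily, knowing that fish lack the constitutive androstane receptor.

I'll therefore let the reporter choose concentrations and let only the hepatocytes rank maxima. Seven doses of each compound in triplicate will take 63 wells, leaving some for vehicle and viability checks. Androstanol should straddle 20 µM, and phenobarbital should straddle 0.9 mM and reach about 3 mM. After 48 hours I'll quantify the 6β product on its own and fit each curve's midpoint and plateau separately. I expect phenobarbital to reach about twice the activity of androstanol, with cyprinol sulfate barely above baseline, and the fitted plateaus are what will go in the table.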